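How can a productive culture be scored as empty? Adrenal tumour cells planted in a drop of gel wander out and form organoids on the surrounding dish. Someone who harvests only the drop leaves them behind. Any collection method can fail like this when the target ends up somewhere that the method ignores.

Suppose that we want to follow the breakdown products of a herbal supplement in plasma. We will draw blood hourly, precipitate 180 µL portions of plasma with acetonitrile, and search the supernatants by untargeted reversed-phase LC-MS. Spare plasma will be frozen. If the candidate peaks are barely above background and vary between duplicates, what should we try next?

We collect from only one place in the tube, so a poor yield may reflect location as much as scarcity. The supernatant is our drop of gel, and the precipitate is the neglected dish. Hydrophobic products probably remain there, attached to carrier proteins, and we could mistake this for poor absorption. Unlike organoids, they cannot be spotted and picked up, so we should try to dislodge them beforehand.

Return to the spare plasma, because adding acid to existing extracts will not recover signal. Mix each portion with 20 µL of 10% formic acid, then add 800 µL of cold acetonitrile. This reaches the required 1% before precipitation, and going up to 5% adds nothing. Signals generally rise in both polarities, with precision improving mainly in positive mode. Confirm on five replicates each way that these particular products benefit, since some may be acid-labile.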